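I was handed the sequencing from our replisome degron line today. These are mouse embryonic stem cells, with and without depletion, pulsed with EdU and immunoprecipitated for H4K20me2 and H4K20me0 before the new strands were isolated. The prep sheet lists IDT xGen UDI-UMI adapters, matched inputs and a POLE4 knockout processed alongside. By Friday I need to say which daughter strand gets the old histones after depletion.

My answer depends entirely on a sign, so I need to establish what read 1 represents. Ordinary Y-adapter geometry would tell me that it matches the nascent strand. SCAR-seq libraries with these xGen adapters, though, are reported to give its complement, which puts nascent forward fragments among my reverse counts.

I will check our script for an existing strand swap. If there is none, I will apply **(R − F)/(R + F)** to the smoothed, input-subtracted signal, where F and R are forward and reverse read 1 coverage. Leading bias will then appear as negative values left of initiation zones and positive values to the right.

I know of no direct adapter comparison behind that report, so I will plot the POLE4 knockout before the degron. Its H4K20me2 should lean moderately towards the lagging strand, with positive values on the left. If it comes out mirrored, my orientation is wrong.

Seeing H4K20me0 oppose H4K20me2 would settle nothing, since they would still oppose each other with both curves upside down.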